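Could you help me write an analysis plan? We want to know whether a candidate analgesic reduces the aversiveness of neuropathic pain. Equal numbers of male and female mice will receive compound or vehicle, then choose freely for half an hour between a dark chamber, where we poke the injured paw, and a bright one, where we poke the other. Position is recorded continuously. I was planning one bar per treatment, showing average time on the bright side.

Make it a written rule that a sex contributes to the drug comparison only after its own vehicle group has shown a growing preference for the bright side. Settings that teach males to avoid the dark may fail in females, even while their session averages match. Your two bars would then show about half the effect present in males, making a useful compound look weak.

Start with a pilot in both sexes, including sham and unstimulated animals. The evidence for this sex difference is limited, so you need to see what happens in your hands. If avoidance is missing, try a stronger filament, more frequent pokes or prior confinement training in each chamber, and validate the change in your injury model. Use the pilot's variability to choose group sizes, because a handful of mice can miss even a large effect.

For the main experiment, divide each session into six five-minute bins. Plot every animal's percent time in light per bin, without accumulating, by sex and treatment. Subtract bin one from bin six to get its shift. Fit the binned values with a mixed model of treatment, sex, bin and all interactions, with mouse as a random effect. Treat a sex-by-bin interaction as a warning, but take little comfort from its absence.

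Now apply your rule. Controls should favor the dark overall and progressively leave it, judged by their mean shift, its confidence interval and the number of individuals rising. For a sex that falls short, publish the trajectories and describe efficacy as inconclusive. That outcome shows neither less pain nor a sex-specific drug. For a sex that qualifies, compare compound and vehicle shifts directly, with an interval. Combine sexes only when both qualify and look alike.

Finally, count crossings to screen for sedation, bearing in mind that they may follow time in light. Measure withdrawal thresholds as well. They can reveal relief where avoidance fails, and help you judge whether sensory analgesia could explain a smaller shift.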